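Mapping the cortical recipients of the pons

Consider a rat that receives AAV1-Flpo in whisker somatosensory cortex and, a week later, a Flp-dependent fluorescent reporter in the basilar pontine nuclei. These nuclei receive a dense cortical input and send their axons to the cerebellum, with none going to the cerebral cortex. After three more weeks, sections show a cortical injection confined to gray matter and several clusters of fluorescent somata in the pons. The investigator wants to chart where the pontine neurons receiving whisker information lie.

These clusters can be mapped directly. Outline the pontine nuclei in evenly spaced sections, mark each labeled soma within the reporter's spread, and summarize the positions by animal. Describe the cells as putative cortical recipients, since proof of input to any one neuron requires optogenetic recording.

More work is needed when two regions project to each other. AAV1 can enter axon terminals and travel back to their cell bodies, so a fluorescent neuron could then be either a sender or a recipient. Direction is tested by comparing the labeled somata with two reference distributions, those of the incoming boutons and of cells filled by a conventional retrograde tracer.

Pontine neurons, however, have no terminals in cortex through which to collect the virus. The retrograde route is absent, and a tracer cohort would have no ambiguity to resolve. The ordinary anterograde transsynaptic interpretation stands.

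Laboratories have had mixed results with AAV1 spread, so check that your own preparation yields reproducible labeling before treating an empty zone as meaningful.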